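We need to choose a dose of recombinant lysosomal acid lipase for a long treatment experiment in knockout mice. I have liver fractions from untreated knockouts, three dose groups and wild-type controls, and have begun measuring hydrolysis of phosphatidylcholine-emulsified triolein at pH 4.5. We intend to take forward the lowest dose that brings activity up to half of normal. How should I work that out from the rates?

Remake the substrate with negatively charged phospholipids first: 300 µM triolein, 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar) and 17 µM bis(monoacylglycero)phosphate. Phosphatidylcholine alone supports your enzyme poorly while other acid lipases stay active, so even untreated knockouts could look normal and pass your threshold.

Reassay every group with vehicle and with 20 µM Lalistat 2, which inhibits your enzyme. Choose the lowest dose whose vehicle-minus-Lalistat rate reaches half the corresponding wild-type value. The extent of masking is not well established, so check both emulsions on your untreated and wild-type samples.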